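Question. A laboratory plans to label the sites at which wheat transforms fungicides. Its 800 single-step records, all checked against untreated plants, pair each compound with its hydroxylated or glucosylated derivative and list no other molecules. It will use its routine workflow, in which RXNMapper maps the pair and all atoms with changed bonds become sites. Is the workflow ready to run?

Model answer. Natural plant constituents could be mistaken for metabolites, but the untreated controls guard against this. The weakness is that the records are unbalanced. Where additions have no recorded donor, software seeking correspondences may press existing parts into that role, creating fictitious changes.

Here a fungicide's own oxygen could be placed in the added hydroxyl or sugar. Extra sites would appear, and wheat would seem to attack groups that it leaves intact.

On unbalanced drug-metabolism pairs, RXNMapper trails maximum common substructure (MCS) alignment substantially in exact labels, and yields around three times as many partly correct ones, probably by this route. LocalMapper does not trail. That ranking comes from one database and is only suspected for wheat, so the workflow needs a check first. The laboratory should take MCS as its starting point and compare both methods with hand labels on a random sample. It should report exact, partial and neighbour-only matches separately, and search the partial ones for original atoms mapped into added groups.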